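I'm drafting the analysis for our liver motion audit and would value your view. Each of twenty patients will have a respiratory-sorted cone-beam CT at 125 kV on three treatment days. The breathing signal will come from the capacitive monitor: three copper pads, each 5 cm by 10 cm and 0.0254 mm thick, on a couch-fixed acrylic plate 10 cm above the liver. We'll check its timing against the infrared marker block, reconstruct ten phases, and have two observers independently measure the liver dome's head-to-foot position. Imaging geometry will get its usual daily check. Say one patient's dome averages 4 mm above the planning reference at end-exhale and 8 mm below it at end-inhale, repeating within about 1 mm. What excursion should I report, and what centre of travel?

Taking superior as positive, the dome lies at +4 mm at end-exhale and −8 mm at end-inhale. The direction is physiologically right, since the diaphragm descends on inspiration. The question is whether the measurement could have displaced either endpoint appreciably.

Copper in the beam could cause artefacts that obscure the dome. However, at an effective energy of roughly 60 keV, 0.0254 mm of copper removes only about 3 to 4% of the photons crossing it face-on. Nearly edge-on rays will be attenuated more and may produce streaks, but these should lie mainly near the plane of the pads, well away from the dome. The pads are also fixed to the couch, so they do not move with breathing. A shift of millimetres in the high-contrast boundary between lung and liver is implausible.

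Phase sorting can also understate motion, because each bin averages over part of the cycle. For a roughly sinusoidal 12 mm movement divided into ten bins, the loss is about 0.2 to 0.8 mm, depending on where the extremes fall within the bins. That is within the stated repeatability. A large timing error could matter more, but the infrared comparison checks the monitor's timing, and the distances themselves come from the images, so the capacitive signal need not be linear in displacement.

The excursion to report is 4 − (−8) = 12 mm peak to peak in the head-to-foot direction. The centre of travel is (4 − 8)/2 = −2 mm, meaning 2 mm inferior to the planning reference, with travel of 6 mm either side and endpoints repeating within about 1 mm. This centre should be labelled as the midpoint of the extremes, since the time-averaged position usually lies somewhat nearer exhale.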